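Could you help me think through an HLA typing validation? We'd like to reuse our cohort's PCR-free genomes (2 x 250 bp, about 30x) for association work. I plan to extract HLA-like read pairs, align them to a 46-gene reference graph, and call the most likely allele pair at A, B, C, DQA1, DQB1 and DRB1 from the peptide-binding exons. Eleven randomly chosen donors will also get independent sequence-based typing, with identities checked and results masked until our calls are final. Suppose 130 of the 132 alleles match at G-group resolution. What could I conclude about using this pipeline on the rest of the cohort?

A reference graph lets reads from the classical HLA genes compete for placement with their paralogues, and the caller then asks which allele pair best explains them. Long paired reads help because they link several variants within an exon, and PCR-free libraries keep coverage fairly even. Typing the peptide-binding exons gives G-group resolution, which is the level you are validating.

Depth is worth a thought, since closely related alleles may differ at just one base. At 30x, though, each haplotype gets roughly 15 reads per position, which is normally ample. More decisively, your validation donors are a random draw from the same cohort, sequenced in the same way. Any penalty for working at 30x is already included in the result, so you aren't extrapolating from deeper genomes.

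You could therefore conclude that the pipeline is accurate enough to use on the rest of the cohort. Concordance is 98.5%, with a rough 95% confidence interval of 95–99.8% if alleles are treated as independent. Masking, identity checks and an independent typing method make that a fair estimate, corresponding to roughly one or two discordant calls per hundred alleles. Errors at that rate will generally cost little power in association tests.

Report it as pooled G-group concordance across these six loci, with each locus's count out of 22 alongside, and go ahead with the association work at that resolution.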